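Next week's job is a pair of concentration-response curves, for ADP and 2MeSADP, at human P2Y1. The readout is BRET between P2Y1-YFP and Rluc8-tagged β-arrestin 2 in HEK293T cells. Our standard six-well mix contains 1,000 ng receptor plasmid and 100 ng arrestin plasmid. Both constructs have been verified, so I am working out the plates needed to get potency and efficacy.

That much P2Y1 can recruit arrestin spontaneously, leaving my agonists nothing to add. Before running curves, I'll pair 100 ng arrestin plasmid with 1, 3, 10, 30, 100, 300 and 1,000 ng receptor plasmid, equalizing DNA with empty vector. I'll read each after 15 minutes with vehicle, 10 µM ADP or 10 µM of the inverse agonist MRS2500. As receptor decreases, the MRS2500 drop should fade and the ADP rise emerge. Whichever amount reliably gives the biggest ADP increase over vehicle becomes my mix for the curves.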